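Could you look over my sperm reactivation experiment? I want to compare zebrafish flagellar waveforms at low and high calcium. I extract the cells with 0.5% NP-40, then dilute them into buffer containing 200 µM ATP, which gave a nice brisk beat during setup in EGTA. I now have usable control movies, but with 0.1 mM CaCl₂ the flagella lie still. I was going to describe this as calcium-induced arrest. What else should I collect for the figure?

Moving controls and motionless calcium samples can arise when ATP is chosen for speed in EGTA. Raising ATP accelerates the flagella that beat but reduces how many do, and the loss is much steeper in calcium. Your concentration is high enough to abolish beating at pCa 4, so lower it before attributing the arrest to calcium alone.

Make a fresh extraction, hold it on ice, and finish within an hour. Run eight conditions: 50, 100, 150 and 200 µM ATP, each in 0.1 mM EGTA and in 0.1 mM CaCl₂. Include 50 µM ADP throughout to reduce scatter in frequency. Count beating and still cells, and measure speed separately. Adopt the concentration with the largest steadily beating fraction in calcium, probably around 50 µM. The mechanism is unknown and the cutoff may move with your buffer, so trust your own counts.

Then refilm both groups at that concentration. Normal cells should be nearly symmetric in EGTA, and slower and more lopsided in calcium. Put the fraction beating beside the waveforms in your figure.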